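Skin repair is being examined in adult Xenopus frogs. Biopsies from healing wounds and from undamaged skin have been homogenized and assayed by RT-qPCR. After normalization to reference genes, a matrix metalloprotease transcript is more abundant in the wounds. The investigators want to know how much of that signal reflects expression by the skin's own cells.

A biopsy contains blood, and frog erythrocytes are nucleated. If they express the target and collect in wound vessels, its abundance rises without any change in skin cells. Reference genes cannot separate these sources.

Write the tissue's target quantity as T = E + R, where E comes from erythrocytes and R from everything else. Let G be its adult globin transcript quantity, supplied by erythrocytes.

In purified erythrocytes, measure the target-to-globin ratio r, checking purity microscopically and including controls without reverse transcriptase. If local red cells resemble circulating ones, E = rG. Their share is therefore:

E/T = r / (T/G).

Use linear quantities, never raw Ct values, and calculate this for every biopsy. The remainder, T − rG, includes leukocytes as well as skin cells.

The assumption of resemblance is the weak step, because erythrocyte expression varies with maturity and may shift near wounds. The estimate is unvalidated, and the underlying observation comes from one newt species, with mixed results from other labs. Check it in your frogs by in situ hybridization, identifying red cells and vessel walls and controlling for autofluorescence, before crediting the skin.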